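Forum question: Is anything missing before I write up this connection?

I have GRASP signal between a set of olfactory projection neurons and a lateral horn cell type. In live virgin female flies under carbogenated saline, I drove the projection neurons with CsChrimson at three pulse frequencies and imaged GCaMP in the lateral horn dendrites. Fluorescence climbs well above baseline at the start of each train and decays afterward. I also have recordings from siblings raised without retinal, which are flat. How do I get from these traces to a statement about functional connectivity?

Best answer: A calcium signal in an intact brain reflects inhibition as well as excitation, and inhibition can erase the whole detectable response to a real input. That matters when anatomy predicts a connection but the target stays silent. You would then image again after 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, with controls in the same drugs.

Your dendrites already respond to every train in ordinary saline, so there is no silence to explain. Blockers would add spontaneous activity and are unnecessary for your claim. Carry on with the standard analysis.

1. Draw regions over the dendrites at the GRASP contact. If you also captured axons, treat them as a separate dataset.

2. For each trial, take F0 as the mean fluorescence from 10 s to 0.2 s before the light, and compute ΔF/F = (F − F0)/F0.

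3. Integrate ΔF/F from light onset until 1 s after offset, relative to the final second before stimulation.

4. Average the trials within each fly, separately for each frequency. The fly is your replicate, and roughly 10-20 per group is a sensible target. If you later add males or mated females, give them their own groups.

5. Process the siblings raised without retinal identically. This comparison carries your argument, because it shows whether the rise requires working CsChrimson or could come from the red light alone.

6. Compare experimental and control flies at each frequency with Mann-Whitney tests, then apply Holm correction. Plot the time courses too, so readers can see that the rise is locked to the stimulus.

If the statistics bear out the traces, report that activating these projection neurons excites the lateral horn cells without drugs. Call it a functional pathway supported by anatomical contact, since this experiment cannot exclude an intervening neuron.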